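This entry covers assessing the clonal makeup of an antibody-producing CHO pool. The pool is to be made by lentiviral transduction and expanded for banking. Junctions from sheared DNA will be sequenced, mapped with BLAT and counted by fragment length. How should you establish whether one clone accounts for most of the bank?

Refilter the same alignments at 95% identity, 80% and no cutoff, and inspect sites that jump. In HL60 cells, the 95% filter can almost erase a dominant site, and shear lengths can undercount large clones. Check both risks in CHO using known clone mixtures. Also compare pipelines and counting methods, since a site can be missed at every cutoff.

Keep your defaults if the leading sites agree. Otherwise, adopt the entire IS-Seq package, libraries included, with mapping-quality threshold 0, and count large clones by linker unique molecular identifiers or, failing that, reads.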